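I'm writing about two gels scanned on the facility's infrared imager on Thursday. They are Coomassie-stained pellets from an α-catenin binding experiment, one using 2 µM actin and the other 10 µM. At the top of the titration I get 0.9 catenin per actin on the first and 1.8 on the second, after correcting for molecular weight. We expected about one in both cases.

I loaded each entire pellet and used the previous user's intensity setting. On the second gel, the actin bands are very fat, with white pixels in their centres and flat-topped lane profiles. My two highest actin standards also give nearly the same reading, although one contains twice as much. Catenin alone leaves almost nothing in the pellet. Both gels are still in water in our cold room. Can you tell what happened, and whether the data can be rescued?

The second scan almost certainly saturated the detector, and you can probably rescue the data by rescanning. White pixels, flat-topped profiles and standards that stop increasing all mean that the actin signal was clipped. Underestimating actin inflates the catenin to actin ratio, so don't use the 1.8. The existing image can't be corrected, but Coomassie gels keep well in cold water.

Rescan both gels in the 700 nm channel at several lower intensities, starting with settings that give about a quarter of Thursday's signal. Choose the brightest scan with no saturated pixels in any band you need, and quantify both proteins from that raw image. Changing the display brightness won't help. Check that your top two standards now differ about twofold after background subtraction, and that the samples fall within the linear range. Give the first gel the same check, even though 0.9 is the answer you expected.

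If the white pixels disappear but the standards still flatten, the gel is also overloaded, which is quite possible with such fat bands. A 50 µl reaction at 10 µM contains about 21 µg of actin, well above the few micrograms that quantify reliably. With mild curvature, you can interpolate from the standards on that gel, provided they bracket your samples. If the curve is nearly flat there, those lanes can't be quantified.

In that case, any saved supernatants would let you estimate bound catenin by subtraction from the input, although this gets noisy at the top of the titration. Otherwise, repeat the 10 µM series and load about a tenth to a fifth of each pellet, aiming for 1 to 3 µg of actin, and freeze the rest. Include standards of both proteins, because they can take up different amounts of Coomassie per microgram, which a molecular weight correction doesn't account for. I'd expect the ratio to come back towards one once the actin is in range.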